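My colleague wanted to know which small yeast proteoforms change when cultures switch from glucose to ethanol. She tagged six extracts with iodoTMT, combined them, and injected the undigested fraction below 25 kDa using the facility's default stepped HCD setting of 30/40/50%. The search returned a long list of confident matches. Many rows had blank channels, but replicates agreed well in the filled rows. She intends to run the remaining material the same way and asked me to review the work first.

Tables like hers arise because a whole protein breaks along its backbone at energies too low to free many reporter ions. The search engine gets enough fragments for a match while the reporter region stays nearly empty. Agreement among the filled rows says nothing about how much was missed. With her setting, roughly three quarters of the cysteine-containing matches may lack a full set of channels.

I would therefore change the acquisition before using more sample. Each precursor should receive a CID scan at 25% normalized collision energy to establish its identity and a separate HCD scan at 80% to measure it. Her identification list will probably shrink by nearly a third, while the usable list should about double.

Even then, only around 60% of cysteine-containing matches will be complete. She can forecast her yield by multiplying identifications by the share containing cysteine and then by that completeness. The cysteine share is near 40% for bacterial identifications, but she should count her own for yeast.

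She should also begin with a 2 m/z isolation window and step through several FAIMS compensation voltages, including more negative ones for the smallest species. FAIMS adds considerable depth and reduces the flattening of ratios by interference.

During processing, FLASHDeconv can merge reporter intensities across scans within 10 ppm in deconvolved precursor mass and 30 seconds in time, including unmatched scans. She should report only cysteine-containing proteoforms with six reporters, and read any reporter signal on cysteine-free ones as likely co-isolation. Gel fractionation of the combined sample can add depth, at a steep cost in instrument time.

The suggested energies have not been widely tested. One trial injection will give her a real completeness value for the forecast. A known-ratio proteome mixed into a second, evenly labeled proteome will separately show how compressed her fold changes are.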